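A worm researcher would naturally assume that a transgene for activating neurons with light leaves them otherwise normal. But two copies of *wzIs30* disturb egg-laying neurons in some animals, for unknown reasons, so low egg counts could be misread as faulty signaling. A trusted tool can damage what it helps to measure.

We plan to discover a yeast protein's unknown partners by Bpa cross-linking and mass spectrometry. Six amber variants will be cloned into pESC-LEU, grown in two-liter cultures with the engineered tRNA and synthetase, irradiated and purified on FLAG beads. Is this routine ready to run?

This plan also takes a standard construct to be harmless, so its side effects would be read as properties of the protein.

| Worm | Yeast |
|---|---|
| Activation transgene | Expression vector |
| Damaged neurons | Poor Bpa incorporation |
| Signaling wrongly blamed | Real partners missed |

The match is in logic only, and the yeast problem has a removable source. pESC-LEU contains a leucine tRNA gene beginning 463 nucleotides upstream of the LEU2 start codon. It is reported to greatly hinder Bpa incorporation, although how is uncertain.

The plan needs one earlier step. After checking that HpaI and SfoI cut nowhere else, excise the segment between them and religate. Verify the junction and growth without leucine, then build the six variants. Look for this gene in any replacement LEU2 vector as well.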